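Dear colleague,

Read quickly, a list of RNA from vesicles shed by flavivirus-infected cells suggests that they package plenty of viral genome. But the collection method also gathers virus particles, whose RNA joins the list. It has to be removed selectively before the remainder can be called cargo.

Modellers can be caught too. Calcium ions at the depth of a membrane's lipid headgroups look bound, although some remain wholly wrapped in water. Only a count of direct contacts tells which are which. In both fields, turning up together is mistaken for belonging together.

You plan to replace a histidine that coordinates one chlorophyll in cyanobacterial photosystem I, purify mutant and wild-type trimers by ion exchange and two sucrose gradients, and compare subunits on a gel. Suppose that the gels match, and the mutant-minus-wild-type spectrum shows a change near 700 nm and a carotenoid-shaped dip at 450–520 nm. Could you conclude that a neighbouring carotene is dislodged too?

Your band gathers passengers as the vesicle harvest does, and sharing its depth proves no more than it does for calcium. Should the wild type bring more stray carotenoid, you would report the loss of a carotene that never moved. One extra per monomer adds roughly 2% of the red maximum, enough to rival a single-chlorophyll change.

Such unequal loose carotenoid can outlast two gradients, whatever the gels show. You can't count contacts in a cuvette, so try gentle removal. Keep the first spectra, dilute both samples twofold in sucrose-free buffer, and spin them through fresh 10–30% gradients with 0.05% dodecyl maltoside. Compare the two differences. If the dip goes and the 700 nm change stays, the dip was loose pigment. Evidence on how many gradients suffice is thin, so repeat if it only shrinks, and claim only what persists.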